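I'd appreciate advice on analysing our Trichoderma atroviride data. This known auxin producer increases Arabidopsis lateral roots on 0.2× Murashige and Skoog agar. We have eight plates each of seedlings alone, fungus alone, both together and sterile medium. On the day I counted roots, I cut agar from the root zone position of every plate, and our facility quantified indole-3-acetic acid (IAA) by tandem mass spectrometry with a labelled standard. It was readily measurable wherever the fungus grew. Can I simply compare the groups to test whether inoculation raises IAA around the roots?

Yes, compare them directly. Doubts about a producer arise when its reputation rests on rich broth, since it may make no detectable IAA on dilute plant medium, or when IAA is identified only by a spot's position. Your measurements come from the assay agar itself and identify the compound specifically, so further cultures would add nothing to this question.

Treat each plate as one replicate and express IAA per gram of agar. Plot all the values, marking any below the quantification limit. Make co-culture against seedlings alone your main comparison. If both groups are quantifiable, use Welch's t-test on log concentrations and report the fold difference with its confidence interval. If many controls fall below the limit, use a rank test with those values tied.

Show the sterile plates as background and the fungus-only plates as evidence that the strain produces IAA on this medium. An increase would support saying that inoculation raises IAA around the roots. Whether that increase causes the branching is a separate question.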